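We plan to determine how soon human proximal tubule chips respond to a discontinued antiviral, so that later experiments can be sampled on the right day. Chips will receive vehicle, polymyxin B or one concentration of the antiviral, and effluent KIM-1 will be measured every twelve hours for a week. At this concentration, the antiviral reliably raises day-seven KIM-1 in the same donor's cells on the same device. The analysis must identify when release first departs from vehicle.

The analysis will use KIM-1 alone. Direct death counts and exposure measurements would be needed to clear a compound with no known KIM-1 response, since injury can occur without extra shedding even when polymyxin B works. This antiviral is already known to raise the marker under these conditions, so the marker is suitable for following its time course.

For each collection, we will calculate release rate as concentration × effluent volume / collection time. Log rates will be analyzed in a mixed model containing treatment, time, their interaction and predose release, with chip as a random effect. Group sizes will be based on existing estimates of variability between chips. Polymyxin B will serve as the routine check that the run performed normally.

Onset will be defined as the first of two consecutive collections in which the antiviral group exceeds vehicle, using confidence intervals adjusted for the multiple time points. We will report that twelve-hour window as the onset of increased KIM-1 release and schedule later sampling from the fitted curve.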